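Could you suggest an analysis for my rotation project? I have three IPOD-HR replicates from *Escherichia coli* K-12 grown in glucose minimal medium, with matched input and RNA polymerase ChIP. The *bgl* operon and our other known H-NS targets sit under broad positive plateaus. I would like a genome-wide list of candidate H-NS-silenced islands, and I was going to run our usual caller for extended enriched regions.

Go ahead with your usual caller. It would miss silencer domains if their complexes were depleted from the interphase, as appears to happen at many H-NS regions in *Vibrio cholerae*. Your known targets score positive, however, which establishes that enrichment is the right signal for H-NS in your organism and protocol. Call extended positive domains, and keep those with replicate agreement, adequate uniquely mapped input, and low polymerase occupancy. Then annotate their AT content and mobile elements, and compare the candidates with existing H-NS binding maps.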